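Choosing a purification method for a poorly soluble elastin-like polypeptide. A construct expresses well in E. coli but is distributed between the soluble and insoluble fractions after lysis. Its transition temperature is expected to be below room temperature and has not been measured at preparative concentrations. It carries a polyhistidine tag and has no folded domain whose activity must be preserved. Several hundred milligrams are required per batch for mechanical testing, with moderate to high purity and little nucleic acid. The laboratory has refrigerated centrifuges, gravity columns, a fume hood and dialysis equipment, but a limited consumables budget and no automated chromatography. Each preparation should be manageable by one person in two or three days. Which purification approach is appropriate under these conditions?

Organic solvent extraction of whole cells is my first choice, because it can recover both fractions cheaply and leaves most nucleic acid behind. Recovery depends on sequence, so pilot it on one gram.

1. In the hood, compare isopropanol and 1:1 ethanol/butanol at about 4 ml per gram of wet pellet.
2. Mix thoroughly, centrifuge in solvent-compatible tubes, and keep the extract.
3. Precipitate with two to three volumes of acetone or acetonitrile.
4. Redissolve in ice-cold water, spin cold, dialyse and dry. If this ELP starts aggregating near 4°C, longer cold spins lose more, so try two minutes at about 17,000 g and check both fractions.
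5. Check SDS-PAGE and absorbance at 260 nm, adding one round of transition cycling if needed.

If extraction is poor, lyse with nuclease, warm with salt to pellet all the ELP, extract with cold 4 to 8 M urea, then dialyse thoroughly, since urea suppresses the transition, and cycle. Nickel resin is too costly at this scale.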